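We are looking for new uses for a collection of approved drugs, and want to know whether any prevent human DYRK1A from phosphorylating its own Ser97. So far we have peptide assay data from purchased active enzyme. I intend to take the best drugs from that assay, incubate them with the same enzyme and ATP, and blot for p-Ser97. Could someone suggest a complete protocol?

Your shortlist could omit the drugs you most want, and your blot could make the rest look inactive. Ser97 is phosphorylated once during folding, and peptide assays can understate potency against that step a hundredfold or more. Purchased enzyme has already passed it, and phosphatase will not reset it.

The essential change is to express an activation-loop phosphomimetic in the cold. Low temperature holds back Ser97 phosphorylation, while the mutation supplies its apparent prerequisite. Wild type made in the cold gains no signal.

1. Build Y319E, or Y319D, with N-terminal GST and C-terminal Twin-Strep tags. Preserve Tyr321, whose acidic mutants aggregate.
2. Express from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C.
3. Purify cold on Strep-Tactin and then glutathione resin. Leave the protein on the beads and use no phosphatase.
4. Suspend 0.5 pmol in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. Before screening, test mutant and wild type with and without ATP. Only the mutant should gain p-Ser97, although both should phosphorylate peptide similarly.
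6. At 37 °C, incubate with drug in 1% DMSO for 30 minutes, then with 0.1 mg/ml BSA for another 30. Add 100 µM ATP for two hours. Using 1 mM can weaken inhibition.
7. Elute in SDS-urea buffer and blot for p-Ser97, phosphotyrosine and total kinase.
8. Fit (drug − no ATP)/(vehicle − no ATP) against concentration with a four-parameter logistic curve.
9. Compare the Ser97, tyrosine and peptide readouts. Blocking only Ser97 suggests selectivity for the intermediate, whereas conventional inhibitors block all three.
10. Confirm on wild type, since the mutant probably captures only part of the intermediate's behaviour. Add drug before induction in cells or before cell-free translation, where only a small fraction becomes phosphorylated.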